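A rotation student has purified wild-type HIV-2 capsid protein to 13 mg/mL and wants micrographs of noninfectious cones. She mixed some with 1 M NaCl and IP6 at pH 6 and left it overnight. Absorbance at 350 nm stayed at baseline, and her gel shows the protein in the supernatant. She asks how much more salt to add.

The telling detail is that her salt is a chloride. Scattering and pelleting both require large structures, so her two readings imply that little or no lattice formed.

If ionic strength alone controlled assembly, more NaCl would fix this. Yet HIV-2 capsid protein typically remains soluble even at 3 M with IP6, while 1 M sodium or potassium glutamate assembles it within minutes. Since either cation serves, the variable to change is the anion.

Neither reading reveals shape, which depends on pH. The acidity that gives HIV-1 cones gives mainly HIV-2 spheres, so cones and tubes call for pH 7.0.

Each volume then equals final concentration times total volume, divided by stock concentration. For 100 µL, she needs 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, then 13 µL of water and finally 40 µL of protein.

Because laboratories disagree, she should incubate this beside a chloride control for an hour at 37 °C and examine both by negative staining.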